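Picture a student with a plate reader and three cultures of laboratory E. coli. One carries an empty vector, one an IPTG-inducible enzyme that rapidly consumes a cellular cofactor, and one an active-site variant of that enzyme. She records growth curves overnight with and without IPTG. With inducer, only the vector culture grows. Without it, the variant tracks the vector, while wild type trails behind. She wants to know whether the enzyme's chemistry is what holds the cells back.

Most of us would compare the induced curves, blame the uninduced lag on the inoculum, and declare the chemistry irrelevant. But two flat curves can conceal very different activities. An abundant variant may retain enough activity to stop growth, while promoter leak alone may supply enough wild type to slow it.

So treat the uninduced wells as a low-expression experiment. Start from several fresh transformants kept repressed, match their densities, and compare wild type with the variant in those wells first, using the vector as the reference. If only wild type reproducibly trails, you have support for catalytic dependence, even when induction flattens both.

If both grow normally without inducer, read the induced wells, and try intermediate expression if both are flat there. If neither grows uninduced, lower the copy number.

Remember that leak and residual activity are inferences, carried over here from limited observations in yeast. Confirm that the variant protein is made, and assay its activity in vitro, because sheer protein burden can also flatten a curve.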